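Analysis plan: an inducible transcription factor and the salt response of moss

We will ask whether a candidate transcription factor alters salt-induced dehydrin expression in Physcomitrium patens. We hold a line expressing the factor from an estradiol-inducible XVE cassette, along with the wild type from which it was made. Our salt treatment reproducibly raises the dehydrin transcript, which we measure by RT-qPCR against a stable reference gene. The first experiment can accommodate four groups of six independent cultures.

A transcript change that follows estradiol treatment contains both the effect of the induced protein and any effect of estradiol itself. In Arabidopsis with no XVE cassette, estradiol can blunt the unfolded protein response markers raised by the metabolite MEcPP, although the underlying gene silencing and metabolite buildup persist. Support for this is slight, and it may not apply to moss or salt. We will therefore measure it in our system, since using only the transgenic line would assign any such change to the factor.

**Allocation.** Every culture will receive salt. The groups will be wild type with solvent (A), wild type with estradiol (B), transgenic with solvent (C) and transgenic with estradiol (D). Group B takes precedence over unstressed controls, because suppression of a stress response may be invisible when the marker is at rest. An empty-vector line, if one becomes available, will replace the wild type to account for XVE activation too.

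**Treatment.** Established cultures will be treated in parallel with matched solvent, doses and timing. We will use the minimum estradiol concentration and duration that dependably yield the protein.

**Primary analysis.** Each culture's score will be Ct(reference) − Ct(dehydrin). Using group means, B − A estimates the log2 effect of estradiol, and (D − C) − (B − A) estimates that of the factor. We will test the latter as the genotype × estradiol term of a two-way ANOVA and report both estimates with 95% confidence intervals.

**Checks.** We will confirm protein induction and equal salt exposure. A difference between A and C will prompt investigation of leakiness or the insertion site.

**Interpretation.** Equal declines in both genotypes will not count as evidence for the factor. If estradiol leaves almost no salt response, or prolonged exposure proves necessary, we will compare independent constitutive overexpressors with wild type. Single-line follow-ups will be considered only if B − A is convincingly near zero.

**Scope.** These groups cannot show induction over baseline or the factor's action without salt. Solvent-only and estradiol-only cultures will be added as capacity permits.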